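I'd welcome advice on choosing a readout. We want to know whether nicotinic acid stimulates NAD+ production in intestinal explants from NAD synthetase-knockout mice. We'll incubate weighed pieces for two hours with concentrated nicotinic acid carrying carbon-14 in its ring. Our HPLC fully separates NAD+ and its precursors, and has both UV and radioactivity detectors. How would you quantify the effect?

Free tracer contaminating the NAD+ peak is the usual fear, but your separation disposes of it. Consider instead that a tracer reports on just one piece of a molecule. If a process can succeed while leaving that piece behind, counting it underestimates success. Bacterial gene duplications get missed in this way when the copied stretch omits the fluorescent marker next door.

Your radioactive ring is that marker, so a cold NAD+ peak might persuade you that productive explants were idle. In living knockouts, nicotinic acid raises intestinal NAD+ without contributing its ring, probably because BST1 trades the base of nicotinic acid riboside for endogenous nicotinamide. Whether explants do so needs checking.

Run matched vehicle pieces, calibrate the UV peak, and make the rise in total NAD+ per milligram your endpoint. Convert counts to labeled NAD+ using the tracer's specific activity, and subtract to obtain the unlabeled amount. If the gain is unlabeled, examine the ribosides: exchange should give more radioactive nicotinic acid riboside alongside more nonradioactive nicotinamide riboside.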